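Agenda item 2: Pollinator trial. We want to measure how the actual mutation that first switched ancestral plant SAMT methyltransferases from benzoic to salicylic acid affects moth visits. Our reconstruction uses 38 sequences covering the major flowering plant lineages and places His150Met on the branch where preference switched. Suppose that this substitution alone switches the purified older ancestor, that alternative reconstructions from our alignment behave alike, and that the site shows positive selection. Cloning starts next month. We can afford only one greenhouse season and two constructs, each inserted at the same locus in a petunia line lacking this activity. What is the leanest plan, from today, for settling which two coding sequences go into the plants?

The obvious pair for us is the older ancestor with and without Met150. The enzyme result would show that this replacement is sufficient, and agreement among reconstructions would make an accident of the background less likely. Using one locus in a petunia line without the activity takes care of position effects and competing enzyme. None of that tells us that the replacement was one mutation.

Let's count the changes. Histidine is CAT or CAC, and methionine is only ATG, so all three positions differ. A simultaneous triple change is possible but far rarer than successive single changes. When the software places that change, it works backwards from living sequences, and tends to explain a residue shared by the sampled descendants with one gain in their common ancestor. What if they acquired it separately? With only 38 tips, we could easily lack the relatives that kept histidine or an intermediate and would give this away. So the several steps to methionine need not have happened on our branch at all. Our enzyme result shows what methionine can do without dating it, selection could have favoured it repeatedly, and every alternative reconstruction inherits the same gaps. We can't tell from here whether the placement is wrong, but public genomes and transcriptomes let us look before cloning.

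We should first rebuild the tree and ancestors from as many homologs as we can collect, filling in the early branches within each lineage, because His150Met may be a later, convergent gain. Then we test the revised branch's most promising substitutions against both acids. Our two constructs are the revised older ancestor and its mutant carrying a change that is well placed on that branch and shifts preference.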